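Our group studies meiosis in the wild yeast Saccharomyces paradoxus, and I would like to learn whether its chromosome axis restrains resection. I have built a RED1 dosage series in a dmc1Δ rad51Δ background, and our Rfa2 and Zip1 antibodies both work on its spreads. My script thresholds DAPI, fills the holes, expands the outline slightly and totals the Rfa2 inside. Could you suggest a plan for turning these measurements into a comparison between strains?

Change the script first. In S. cerevisiae, RPA collects in large clumps in DAPI-poor spaces, exactly where filling and expanding will capture it. Clumps grow more frequent as Red1 declines and also occur in resection-defective rad50S cells, so your totals could rise without any extra resected DNA. I cannot say whether your species behaves alike. Inspect overlays from every genotype, and skip the correction if clumps are absent.

1. Build rad50S controls across the series and process them in parallel. They supply meiosis and breaks without resection, which premeiotic cells cannot do.
2. Collect before prophase exit, judged by spindle separation, and use Zip1-positive spreads. Low Red1 may let cells escape arrest.
3. Save two regions per nucleus: the entire spread, and the chromatin with its holes left open.
4. Choose large-area and low-DAPI thresholds for clumps from the controls, then run them on coded images. Intensity alone might exclude heavily resected tracks.
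5. Record what proportion of at least 100 nuclei per strain have clumps.
6. Total the chromosomal foci and tracks outside clumps, then subtract the retained pixel count times background per pixel. Discarding whole nuclei for having clumps would bias the comparison.
7. Estimate contamination as background-subtracted clump signal over background-subtracted signal from the entire spread.
8. Confirm that corrected controls approach baseline and that strain differences persist when thresholds shift modestly. Otherwise, set the imaging aside.
9. Determine tract length by Southern blotting a hotspot active in your species. Look for downward smearing of the break fragment and for bands above the parental fragment, caused by lost restriction sites. Calculate those bands' share of the lane, less its time-zero value. Quantify break formation separately.

Let the blot carry your conclusion. Masking has not been validated as a resection assay, and matching trends would not validate it, because clumps and longer tracts both raise fluorescence.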